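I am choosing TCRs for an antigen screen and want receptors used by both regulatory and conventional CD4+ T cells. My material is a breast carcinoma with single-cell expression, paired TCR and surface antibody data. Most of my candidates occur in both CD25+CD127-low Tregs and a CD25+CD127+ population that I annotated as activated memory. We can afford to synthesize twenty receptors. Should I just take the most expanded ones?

Recheck the annotation before ordering. Despite retaining CD127, CD25+CD127+ cells in breast tumors can resemble activated Tregs and often share their clones, so your candidates may span two Treg-like populations.

Analyze CD25-negative, CD25+CD127-low and CD25+CD127+ cells separately. Because this pattern rests on few tumors, compare FOXP3, CCR8, LAYN and CTLA4 across your own three groups. If the double-positive cells match the Tregs, prioritize clones well represented in both Tregs and CD25-negative cells lacking that program. List the other candidates separately. You may find far fewer than twenty that qualify, or none.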